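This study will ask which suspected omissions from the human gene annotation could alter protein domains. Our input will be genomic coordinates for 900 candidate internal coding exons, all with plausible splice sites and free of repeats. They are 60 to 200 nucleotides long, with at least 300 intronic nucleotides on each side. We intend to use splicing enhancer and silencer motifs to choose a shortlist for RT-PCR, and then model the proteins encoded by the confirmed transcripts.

Each candidate will be scored against its own introns, because real human coding exons have enhancer-poor, silencer-rich flanks, which exon-only counts miss. Separately for the combined hexamer lists ESEcomb (enhancers) and ESScomb (silencers), we will calculate (De − Di) / max(De, Di), or zero if both are zero. De is fractional motif coverage of the sense-strand exon, minus 3 nucleotides per end. Di pools 100 intronic nucleotides per side, skipping 20 upstream and 6 downstream. Candidates above +0.136 for enhancers or below −0.216 for silencers will proceed to RT-PCR.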